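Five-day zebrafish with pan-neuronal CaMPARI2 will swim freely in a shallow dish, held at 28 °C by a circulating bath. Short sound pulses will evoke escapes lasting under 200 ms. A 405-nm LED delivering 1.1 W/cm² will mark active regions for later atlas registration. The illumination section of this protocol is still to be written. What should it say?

**Comments**

Warming of the dish by the LED is already countered by the bath.

This section must align a short exposure with a fleeting event seen through an intermediary. Intermediaries take time to respond, and may be most informative once the event is over.

Lighting CaMPARI2 straight after the escape could thus hide responsive regions, probably because calcium and the indicator's state are still changing. A 250-ms onset can give dimmer, more scattered labeling than 500-750 ms. Since labs don't all agree, verify that locally.

1. Preselect auditory and reticulospinal regions, then pilot onsets of 250, 500, 750 and 1,000 ms with about ten larvae each.
2. Deliver about 100 sounds, 45 s apart, each with one 250-ms light pulse.
3. In controls, end each pulse as the sound begins, and confirm matching escape rates.
4. For the main experiment, start the light 750 ms after the sound, unless another onset gives stronger, more consistent enrichment.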